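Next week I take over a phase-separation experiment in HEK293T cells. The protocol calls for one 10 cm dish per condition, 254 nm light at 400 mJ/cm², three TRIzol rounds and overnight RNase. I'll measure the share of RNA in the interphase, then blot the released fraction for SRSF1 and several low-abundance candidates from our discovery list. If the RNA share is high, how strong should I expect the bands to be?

It is tempting to scale one from the other, but the two readings have different thresholds. An object held at many possible points is retained as soon as a few of them catch. The things attached at those points are retained only one catch at a time. Recovery of the first can approach its ceiling while recovery of the second is still tiny.

The transcript is my many-pointed object, and UV probably catches only a small part of the protein on it. So I expect weak bands relative to input, however good the RNA looks. SRSF1 may show, while the scarce candidates may be blank, and I could end up crossing real binders off the list.

With one dish, I'd do better to screen with 0.1% formaldehyde for 10 minutes at room temperature, quenched for 5 minutes in 125 mM glycine. That gives much more protein than UV, although I'll have to measure the fold difference myself. I'll load equal fractions from both treatments beside uncrosslinked and no-RNase controls. At this dose, SRSF1 recovery should still require RNase, and actin and histone H3 should stay out. Candidates that appear could be indirect partners, so those will go on to a larger UV preparation to test direct contact.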